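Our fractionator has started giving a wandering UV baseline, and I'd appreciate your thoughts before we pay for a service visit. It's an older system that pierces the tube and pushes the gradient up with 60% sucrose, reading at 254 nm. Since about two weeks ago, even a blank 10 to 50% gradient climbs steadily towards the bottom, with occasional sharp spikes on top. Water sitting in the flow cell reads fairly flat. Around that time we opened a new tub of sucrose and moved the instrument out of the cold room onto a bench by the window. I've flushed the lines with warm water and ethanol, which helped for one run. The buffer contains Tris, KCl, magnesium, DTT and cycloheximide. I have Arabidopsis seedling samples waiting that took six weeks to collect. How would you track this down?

I suspect two causes: UV-absorbing impurities in the new sucrose for the climb, and bubbles from cold solutions warming for the spikes. Hold off on service and keep the seedlings frozen.

1. Read 50% solutions of the new sucrose and another lot against water at 254 nm. If yours is higher, switch to an ultrapure grade, including the chase. If they match, test the buffer with fresh DTT, since oxidised DTT absorbs.

2. Degas the solutions, tighten the piercing fittings and return the instrument to the cold room, away from sunlight. Let condensation clear and the lamp warm up.

3. Run two blanks, then a spare lysate. A small, reproducible slope is normal and can be subtracted.

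Call service if spikes or drift persist with degassed water flowing at constant temperature.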